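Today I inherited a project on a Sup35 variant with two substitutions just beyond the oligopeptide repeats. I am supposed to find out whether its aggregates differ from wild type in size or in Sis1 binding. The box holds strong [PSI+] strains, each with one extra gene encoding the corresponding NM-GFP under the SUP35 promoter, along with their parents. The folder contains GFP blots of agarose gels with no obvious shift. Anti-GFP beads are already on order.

What do those blots actually compare? Every lane comes from cells making both Sup35 and a piece of it that lacks the folded C domain. That piece can abolish a mutant's size difference. I am tempted to trust it because it is single-copy, natively driven and carries the same substitutions, but none of that makes it inert. It might compensate by attracting chaperones, though that is unproven.

So the parents come first. I will check that they carry no tracer and have matching Sup35 levels, then compare them by SDD-AGE with a Sup35 antibody. Whatever I say about the substitutions will come from that gel. Masking is known from just one deletion in one background with strong [PSI+], so I should not assume a hidden effect. Meanwhile, I will label the old blots "no detectable difference with NM-GFP present."

The Sis1 question needs a handle for capture. I will build full-length copies of both alleles with a small epitope between M and C, then run the tagged pair next to the parents. If a shift vanishes, reverses or changes much in size, I cannot use that tracer.

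Once a tracer passes, I need binding per unit of aggregated protein. I will heat samples in SDS at 53°C and at 100°C, and divide the first signal entering a polyacrylamide gel by the second to get the soluble fraction, s. Binding is then co-captured Sis1 / [captured Sup35 × (1 − s)].

A slight or missing shift deserves an independent check. I will give the parents 3 mM guanidine hydrochloride for about 12 hours, stop short of curing, wash it out and count seeds as they rebound. With conversion unchanged, a slower rebound, bigger aggregates and more soluble Sup35 would point to defective fragmentation. Resting seed counts might miss that, and I can use a weakened Hsp104 allele to magnify it.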